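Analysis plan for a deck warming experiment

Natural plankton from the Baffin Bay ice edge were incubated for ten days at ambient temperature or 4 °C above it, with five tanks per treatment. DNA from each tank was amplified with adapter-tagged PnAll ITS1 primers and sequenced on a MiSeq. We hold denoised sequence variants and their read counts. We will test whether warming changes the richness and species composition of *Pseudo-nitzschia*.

PnAll products from Arctic plankton are not necessarily *Pseudo-nitzschia*. The primers match *Fragilariopsis oceanica* perfectly and may amplify other polar genera, however the products are read. Length filtering will retain *F. oceanica*, whose 190 bp amplicon is within the target range. If it declines with warming, dividing by all reads could make every *Pseudo-nitzschia* species appear to benefit.

1. We will check the pipeline with known sequences. Reads need no electrophoretic size correction, but we will account for trimmed primers when comparing lengths with fragment sizes.

2. We will classify every variant before calculating anything, as the treatment comparison depends chiefly on this. The reference set will include regional *Pseudo-nitzschia*, *Fragilariopsis* and other cold-water diatoms, screened for primer matches and predicted lengths. Variants will be recorded as confirmed targets, identified non-targets or unassigned. Amplification alone will not earn a variant a genus name.

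3. Richness will be the number of confirmed target species, with genotypes of one species, such as those of *P. seriata*, pooled. An upper estimate will add the unassigned variants.

4. Each species' proportion will be its reads divided by all confirmed *Pseudo-nitzschia* reads in that tank. A tank lacking such reads will have a richness of zero and no defined composition.

5. Reads from *F. oceanica*, other non-targets and unassigned variants will each be tabulated as a share of total reads.

6. We will compare treatments with tanks as replicates, then repeat the comparison with unassigned reads added to the denominator. Any variant that changes the conclusion will be investigated by sequencing a longer region. Common variants will have their identities checked in every run.

Our conclusions will concern amplified ITS1 copies. Agreement between target-only proportions and cell proportions is untested, so any claim about cells will require counts from the tanks.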